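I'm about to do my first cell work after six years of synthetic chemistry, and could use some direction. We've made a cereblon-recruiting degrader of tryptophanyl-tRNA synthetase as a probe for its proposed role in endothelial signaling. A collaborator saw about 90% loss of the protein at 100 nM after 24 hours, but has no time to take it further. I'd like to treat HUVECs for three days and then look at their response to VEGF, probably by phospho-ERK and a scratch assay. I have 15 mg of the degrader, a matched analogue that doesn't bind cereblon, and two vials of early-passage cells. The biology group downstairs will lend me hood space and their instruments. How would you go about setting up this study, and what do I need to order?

I'd start by finding a much shorter treatment. This enzyme is essential for protein synthesis, so three days without it could blunt VEGF responses simply by depleting VEGFR2 and stalling growth. Your inactive analogue won't control for that.

Have someone downstairs teach you sterile technique, then expand one vial and freeze a bank. Use passages 3 to 6. Make 10 mM DMSO aliquots of both compounds and keep final DMSO at 0.1% throughout.

Pilot 10, 100 and 1,000 nM for 4, 8, 24 and 72 hours. Count cells and blot for the synthetase (WARS1), VEGFR2 and the stress marker ATF4. Measure translation at each time by adding 1 µM puromycin for the last 30 minutes and blotting for its incorporation. Do this even if the other blots look normal, since stress markers and protein levels can hold steady despite a large fall in synthesis. Choose the earliest, lowest dose that removes the target while sparing translation.

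For signaling, spend the last four hours of treatment in basal medium with 0.5% serum, add 25 ng/mL VEGF, and lyse on ice at 0, 5, 10 and 30 minutes. Report both the phospho/total ERK ratio and total ERK. For migration, scratch confluent monolayers and image marked positions at 0 and 8 to 12 hours, with and without VEGF. Run three independent experiments comparing DMSO, degrader and analogue. If translation falls, add separate arms with cycloheximide, which blocks ribosomes, and halofuginone, which inhibits a different synthetase. Titrate each to match the loss over the full treatment time, replacing drug and medium daily. If either reproduces the effect, you can't claim a separate signaling role. If neither does, follow up with rescue by degrader-resistant WARS1, though selective loss of a signaling protein remains possible.

Order endothelial medium such as EGM-2, extra basal medium, serum, gelatin, trypsin, PBS, freezing medium, culture plastics, a mycoplasma test, VEGF-A165, puromycin, halofuginone and cycloheximide, which is also your no-translation control (100 µM, 30 minutes before labeling). For blots, get RIPA buffer, protease and phosphatase inhibitors, a BCA kit, and antibodies to WARS1, phospho-ERK, total ERK, VEGFR2, ATF4, puromycin and GSPT1, a common cereblon off-target whose loss also impairs translation. Ask to share gels, membranes, total-protein stain and secondary antibodies.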